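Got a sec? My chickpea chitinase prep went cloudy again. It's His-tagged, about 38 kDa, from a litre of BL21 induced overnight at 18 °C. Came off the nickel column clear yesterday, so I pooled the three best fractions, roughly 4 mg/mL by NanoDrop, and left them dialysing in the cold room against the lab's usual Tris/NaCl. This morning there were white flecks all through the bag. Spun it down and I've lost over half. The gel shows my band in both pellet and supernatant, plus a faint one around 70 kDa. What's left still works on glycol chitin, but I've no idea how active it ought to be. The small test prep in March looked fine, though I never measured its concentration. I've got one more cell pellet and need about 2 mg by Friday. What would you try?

Most likely it's too concentrated for that dialysis buffer, especially if the salt drops sharply from the elution. The March prep may just have been more dilute. Also check the predicted pI, and keep the buffer a unit away, remembering that Tris rises about half a pH unit in the cold.

Measure your supernatant first, as you may already have much of your 2 mg. Test small portions overnight in your usual buffer, with 500 mM NaCl plus 10% glycerol, and at a different pH, then spin and compare soluble protein.

For the last pellet, use the winner, or default to 20 mM Tris, 300 to 500 mM NaCl and 10% glycerol. Dilute the eluate straight to 1 mg/mL or less, add 1 mM EDTA to catch leached nickel, and use a desalting column. Freeze aliquots that day. If a trial portion still clouds, keep the rest dilute in elution buffer and desalt just before use.

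The faint 70 kDa band is probably the chaperone DnaK, or a dimer if it vanishes with fresh reducing agent. I wouldn't chase it, and I'd keep DTT out of the prep because many plant chitinases need their disulfides. For an activity benchmark, compare the old supernatant with fresh eluate per microgram. If they're similar, use both.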